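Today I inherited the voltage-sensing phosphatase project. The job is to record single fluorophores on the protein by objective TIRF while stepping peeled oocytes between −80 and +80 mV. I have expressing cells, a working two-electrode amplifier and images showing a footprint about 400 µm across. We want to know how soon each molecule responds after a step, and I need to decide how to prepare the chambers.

How does current get to the footprint? It must travel sideways through the saline under the cell, giving a charging time near ρCa²/(6h). With resistivity ρ = 0.8 Ω·m, capacitance C = 0.01 F/m² and radius a = 200 µm, a gap h of 5 nm means about 10 ms, while 50 nm means about 1 ms. Folds will lengthen both, and my voltage electrode will not warn me.

So gap height is what I must control. I would have reached for BSA, but a less sticky surface a few nanometres thick hardly helps. I need something waterlogged that props the membrane up inside the roughly 100 nm evanescent field. Large polyethylenimine (PEI) does that, though I would have dismissed it as another cationic adhesive.

First I will clean coverslips in piranha, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. That means getting trained, wearing protection, working in the hood, excluding organics and never capping it. I will rinse them copiously and store them under water.

On the day, I will dry one with nitrogen and add a cured silicone chamber. My saline will be 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4. The chamber gets 30 minutes of 750 kDa PEI in that saline at 8.6 mg/mL, taking the nominal 200 mM to mean monomer units. After extensive saline rinses, it stays full. Then I will shrink an oocyte hypertonically, peel it and lower it in.

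The cushion's thickness and submillisecond performance are unknown, so I will compare underside di-8-ANEPPS responses on coated and plain glass. Unless charging beats my fastest transition severalfold, I will alter the coating or shrink the footprint. Finally, single spots must stay visible, their average must match the macroscopic signal, and anything fast gets checked by cut-open fluorimetry.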